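What does it mean when a cell has no label? In developing mouse cortex, neurons that fail to pick up tracer from lower brain regions are often classed as projecting within the forebrain. Small injections leave out the oldest neurons, however, so this rule can reverse the apparent birth order of the classes.

A killing transgene can be just as patchy. In a rapidly growing zebrafish pancreas, some enzyme-producing cells outlast the triggering drug, probably because they activate the transgene only after washout, and they soon multiply. Neither tool reaches everything that it is supposed to define. Use this in the following exercise.

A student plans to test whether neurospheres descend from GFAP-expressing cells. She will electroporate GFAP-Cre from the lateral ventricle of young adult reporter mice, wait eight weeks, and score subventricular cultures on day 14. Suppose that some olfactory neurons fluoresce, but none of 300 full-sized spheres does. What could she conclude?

The solution starts from the fact that she would be inferring identity from the absence of a mark. A cell can be negative because it is of another type, or because the tool never got to it, and it grows equally well either way. Her sphere founders could be unmarked like the oldest cortical neurons, and then multiply like the pancreatic remnant. She would wrongly exclude a GFAP-expressing origin.

She can say only that this method labels under about 1% of spheres, using 3/N as the 95% upper bound and ignoring variation between mice. That is expected, since adult ventricular electroporation largely labels the ependymal layer and misses the sphere-forming lineage, despite the promoter and the long chase. The route probably does the selecting. Labelled cells produce a few neurons, yet in culture form only temporary clusters of 5–10 cells.

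She should give tamoxifen to about three GFAP-CreERT2 reporter mice, score labelled spheres against a preset size threshold, and verify them by passaging.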